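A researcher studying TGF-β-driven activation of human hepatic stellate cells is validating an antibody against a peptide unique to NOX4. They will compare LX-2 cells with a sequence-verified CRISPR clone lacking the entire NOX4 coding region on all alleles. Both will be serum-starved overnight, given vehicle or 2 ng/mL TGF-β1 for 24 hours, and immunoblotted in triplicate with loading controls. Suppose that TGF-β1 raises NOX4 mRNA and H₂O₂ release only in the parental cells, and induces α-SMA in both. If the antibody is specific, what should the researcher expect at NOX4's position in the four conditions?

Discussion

The prediction depends on which cells can make NOX4 and on whether the treatments alter its abundance. The knockout is the simpler half. Small CRISPR lesions can leave truncated or exon-skipped products that retain an epitope, but this clone lacks the entire coding region on every allele. No NOX4 isoform can be made, whatever the stimulus.

TGF-β1 does much more than induce NOX4, since it raises many cytoskeletal and matrix proteins, one of which might migrate nearby and bind the antibody. A clone that had lost its response to the cytokine could then give a misleadingly clean blot. Here, however, α-SMA rises in both lines, showing that the clone still responds. That induction does not imply residual NOX4, because Smad signalling can drive α-SMA without it. An inducible band in the knockout would therefore indicate cross-reactivity.

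Overnight serum starvation lowers background stimulation and can itself stress cells, but it is applied to all four conditions. LX-2 cells are partly activated on plastic and make some TGF-β of their own, so a basal band is plausible, although it may fall below detection. Either outcome is compatible with specificity.

The remaining question is whether more message means more protein. That is not guaranteed, but NOX4 is largely constitutively active, so its output mainly follows its abundance. Hydrogen peroxide has other sources, yet here its release rises alongside NOX4 mRNA and only in cells that carry the gene. Together these observations make increased protein at 24 hours very likely.

With a specific antibody, the researcher should expect a faint or undetectable band at roughly 65 to 70 kDa in vehicle-treated parental cells, a clearly stronger band in TGF-β1-treated parental cells, and no band at that position in the knockout with either vehicle or TGF-β1. The absence in both knockout lanes is essentially certain given specificity, and the parental increase is highly probable, though its size need not match the mRNA change. The comparison can be run as designed.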